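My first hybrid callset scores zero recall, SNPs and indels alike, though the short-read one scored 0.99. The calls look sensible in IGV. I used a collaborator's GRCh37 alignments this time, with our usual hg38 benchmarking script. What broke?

Almost certainly the benchmark broke, because you're comparing GRCh37 calls against an hg38 truth set. The same variants sit at different coordinates in the two builds. The contig names probably differ too ("1" versus "chr1"), which would explain exactly zero, since none of your calls would fall inside the confident regions. IGV looks fine because the calls and reads agree with each other.

To confirm, run `samtools view -H` on the BAM and compare it with your benchmarking reference's .fai file. Chromosome 1 is 249,250,621 bp in GRCh37 and 248,956,422 bp in hg38. Check both the short-read and long-read BAMs, plus the FASTA you gave the caller, as all three must match.

You then have three options:

- The quickest is to benchmark on GRCh37. If this is a Genome in a Bottle sample, download its GRCh37 truth VCF and confident-region BED, and use your collaborator's exact FASTA. Swap any stratification BEDs too, and rebuild the SDF if you use vcfeval.
- The best comparison with your 0.99 comes from realigning to your usual hg38 reference and calling again. I'd do this before claiming that hybrid calling is better or worse, because the build itself affects accuracy. You can recover reads with `samtools fastq`, running `samtools collate` first for paired reads.
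- For a rough answer, lift the calls over with Picard LiftoverVcf. Variants that fail to lift can appear as false negatives, so check the reject file.

Don't just add "chr" to the names, as the coordinates will still be wrong.

Try chromosome 20 first, restricting the evaluation to it as well. If recall stays at zero with matching builds, check the contig names in the BED and whether any calls are marked PASS. If it recovers only partway, confirm that your collaborator's sample is the same individual as the truth set.

Finally, have the script stop whenever contig names or lengths disagree, so the next mismatch gives you a clear error.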